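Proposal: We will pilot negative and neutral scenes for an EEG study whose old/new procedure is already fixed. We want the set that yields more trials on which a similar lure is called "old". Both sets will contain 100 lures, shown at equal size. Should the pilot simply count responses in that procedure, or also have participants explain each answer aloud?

Review: This resembles a comparison that often misleads, in which a score has two sources and one group benefits from the irrelevant one. People reject lures both when they notice a change and when the original fails to come to mind, so neutral scenes can appear more precisely remembered than they are.

That may well happen here, but it does harm only when rejection is taken as evidence of discrimination. You are forecasting a trial count. A rejected lure is one fewer "old" trial, whatever prompted the rejection, so explanations couldn't change your choice. Run the plain old/new pilot, count "old" responses to lures, and take the set that supplies more.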